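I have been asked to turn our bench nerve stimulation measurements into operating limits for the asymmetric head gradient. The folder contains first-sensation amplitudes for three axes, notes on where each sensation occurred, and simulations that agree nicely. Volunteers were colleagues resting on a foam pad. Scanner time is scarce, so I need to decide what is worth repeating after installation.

Could I confirm two axes and trust the third? No, because the left-right axis stimulates the face and can fall much further in the scanner than the others, perhaps by over a third. A 20% margin would not cover that, and matching simulations would not warn me. That axis gets my first booking.

What don't I know about those colleagues? Nobody imaged their heads. Each centimeter footward could have added around 20 mT/m, and their shoulders would have prevented the opposite mistake. If they were older than our participants, that also flatters this axis most. Inviting them back would preserve the age bias.

So I need 20–30 people across our intended ages, young adults included, fully inserted in the real RF coil. I'll measure glabella-to-isocenter distance on localizers, then step up to first sensation at several rise times. Those rough magnitudes rest on a single coil, so I'll get our own slope by repeating 2 and 4 cm outward.

I'll fit a logistic model including age and offset, retain nonresponders, and put our limit below the median for young, deeply positioned participants.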